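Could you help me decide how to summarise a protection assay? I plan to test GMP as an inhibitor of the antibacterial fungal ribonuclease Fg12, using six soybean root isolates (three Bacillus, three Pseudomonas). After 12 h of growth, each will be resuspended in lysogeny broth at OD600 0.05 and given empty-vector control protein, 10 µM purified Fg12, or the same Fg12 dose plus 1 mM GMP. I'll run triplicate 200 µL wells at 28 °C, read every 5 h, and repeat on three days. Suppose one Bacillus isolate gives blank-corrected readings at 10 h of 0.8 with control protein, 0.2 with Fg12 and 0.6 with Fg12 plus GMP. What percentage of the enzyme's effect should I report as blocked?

Let's put the two gaps side by side. Fg12 lowers the reading by 0.6, and GMP restores 0.4 of that.

Could GMP simply be feeding the cells? At 1 mM we add roughly 0.4 g per litre to broth already holding about 15 g of tryptone and yeast extract. Even efficient conversion to biomass would struggle to explain the recovery, and cells stalled at 0.2 in rich broth are hardly short of food. Feeding is therefore an unlikely explanation, which a GMP plus control protein well would confirm.

Next we consider timing. Going from 0.05 to 0.8 takes only about four doublings, so the control may be levelling off by 10 h, letting treated wells catch up. Our percentage therefore depends on the time and scale chosen. On a logarithmic scale we would get about 79%, but that assumes exponential growth throughout, which readings five hours apart cannot establish. Either way, protection is substantial but incomplete.

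We should report (0.6 − 0.2)/(0.8 − 0.2), or about 67%, worded as "GMP reversed 67% of the Fg12-induced reduction in OD600 at 10 h" for this isolate. Equivalently, growth inhibition fell from 75% to 25%. This describes growth protection, which need not equal the fraction of catalytic activity blocked.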